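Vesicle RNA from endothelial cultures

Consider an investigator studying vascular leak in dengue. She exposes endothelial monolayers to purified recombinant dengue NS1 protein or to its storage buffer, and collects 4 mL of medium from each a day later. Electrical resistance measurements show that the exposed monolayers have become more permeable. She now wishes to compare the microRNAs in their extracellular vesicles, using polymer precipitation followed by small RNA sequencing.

The choice of preparation depends on what particles the medium contains. Cultures infected with a flavivirus shed virions, which polymer collects alongside vesicles, so that one arm of the comparison gains RNA from a second source. Scarce samples of that kind can be heated at 56°C with RNase A already present, which disrupts the more fragile virions and digests their contents.

These monolayers, however, received a single purified protein. They have no viral genome to copy and cannot assemble virions. Heating would have no virus to remove and might cost some vesicle cargo, so ordinary precipitation is the right choice.

Clear the medium of cells and debris by centrifugation, transfer the supernatant, and add the polymer in the proportion its manufacturer specifies. After the cold incubation, collect the pellet, drain it well and extract the RNA. Handle the buffer controls in the same batch, and confirm vesicle recovery with markers such as CD9 and CD63. Report the resulting profile as that of a mixed vesicle preparation, since polymer does not yield pure exosomes.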